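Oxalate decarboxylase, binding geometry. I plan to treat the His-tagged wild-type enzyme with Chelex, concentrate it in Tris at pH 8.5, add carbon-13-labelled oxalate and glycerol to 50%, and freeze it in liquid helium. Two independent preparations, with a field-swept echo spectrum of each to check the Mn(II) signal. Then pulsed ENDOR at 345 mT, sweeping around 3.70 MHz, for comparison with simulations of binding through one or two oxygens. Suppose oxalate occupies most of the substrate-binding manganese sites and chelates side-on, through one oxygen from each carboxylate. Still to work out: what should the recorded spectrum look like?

If both preparations gave good Mn(II) echoes and I still got the geometry wrong, I'd suspect signals that weren't from oxalate, since the echo check can't identify those. Glycerol supplies roughly 0.2 M natural-abundance carbon-13, but nearly all is far from the buried metal and would contribute only weakly, close to the Larmor frequency. Nearby protein carbons are just 1.1% carbon-13, so even a dozen amount to 0.13 nuclei against oxalate's two. Instrumental features are unlikely to mimic a pair centred on the carbon frequency, and an unlabelled oxalate sample would settle any doubtful line.

Could the label have been consumed before freezing? The enzyme needs acidic conditions for appreciable turnover, so at pH 8.5, with the stated occupancy, I can set that aside.

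At 345 mT, carbon-13 resonates at about 3.70 MHz. Side-on chelation puts both carbons roughly 2.9 to 3.0 Å from manganese, giving nearly identical point-dipole couplings of about 0.75 to 0.8 MHz.

I therefore expect one broadened doublet roughly symmetric about 3.70 MHz, with the two carbons superimposed. If the isotropic coupling is small, my rough estimate puts the maxima near 3.3 and 4.1 MHz, with shoulders towards 2.9 and 4.5 MHz. Contact coupling will shift these, and the outer Mn(II) spin levels may add weaker, asymmetric wings. A Mims sequence will also suppress the centre, so I'd include its tau dependence in the simulations. Binding through one oxygen would instead give inequivalent carbons, with a second, narrower splitting from the distant one.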